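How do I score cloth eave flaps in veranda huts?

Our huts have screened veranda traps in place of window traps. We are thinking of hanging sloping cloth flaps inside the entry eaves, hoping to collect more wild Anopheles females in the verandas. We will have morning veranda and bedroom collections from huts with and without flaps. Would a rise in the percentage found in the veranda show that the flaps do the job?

Each morning's numbers come from mosquitoes entering, then staying in the bedroom, moving to the veranda or escaping. Your percentage includes only those you recover, so an emptier bedroom raises it even when the veranda gains nothing.

With double 3D-Screen window traps, baffles can add around 20 points to the trap's share with no detectable extra catch. That is known from one Tanzanian site, and labs get differing results, so treat it as something to test for with flaps and verandas.

Run both hut types concurrently, rotating flaps and sleepers. For each species, put nightly veranda, bedroom and total counts beside the percentage. Estimate the flap-to-open ratio for each count with a confidence interval, adjusting for hut, sleeper and date. Comparing the veranda and bedroom ratios shows what moved the percentage.

The veranda ratio answers your question. An interval above one supports a larger catch, and one below it a smaller catch. If it spans one, report no demonstrated gain, leaving the comparison unresolved if a useful gain still fits. Adopt the flaps only if veranda counts support them.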